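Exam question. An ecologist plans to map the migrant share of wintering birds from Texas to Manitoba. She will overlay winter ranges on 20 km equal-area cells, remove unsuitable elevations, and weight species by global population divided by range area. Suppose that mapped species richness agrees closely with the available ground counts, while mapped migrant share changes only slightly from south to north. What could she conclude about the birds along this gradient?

Model answer. Cells shrinking towards the pole might be suspected of distorting the trend, but hers are equal in area.

Her inference does rest on a summary weighted by a coarse proxy. Where a proxy misjudges which members matter locally, the summary partly reflects those misjudgements, and real differences between places can fade.

Her proxy gives each species one density everywhere, probably allowing the wrong species to dominate cells. In North American winter birds, maps weighted this way retain on average only about a quarter of a real gradient, and track migrant share especially poorly. She therefore cannot conclude that the share is nearly constant. Accurate richness is no reassurance, because lists of the same length can contain different species.

She should remap with every species weighted equally, which usually follows abundance-weighted ground counts as well or better. Each cell's value becomes its number of full migrant species divided by its total species. She should then regress both maps, built from identical species, on effort-corrected shares at widely spaced, held-out sites, keeping population weights only if they improve the fit. Even equal weights tend to show less than half of a gradient, so she must report the slope alongside R² before calling any trend weak.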